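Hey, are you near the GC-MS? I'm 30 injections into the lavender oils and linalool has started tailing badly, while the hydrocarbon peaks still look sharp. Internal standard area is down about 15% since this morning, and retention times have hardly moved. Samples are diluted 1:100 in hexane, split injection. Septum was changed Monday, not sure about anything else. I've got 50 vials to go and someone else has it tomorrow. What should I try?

Change the liner first. Linalool tailing while hydrocarbons stay sharp points to active sites, most likely from residue on the liner or wool, and next on the front of the column. Steady retention times make a big leak unlikely.

1. Pause the sequence, cool the inlet and fit a fresh deactivated split liner with deactivated wool. Replace the O-ring and septum while you're there.
2. Purge for 10 minutes, reheat and check air and water. Run a hexane blank and a standard or early sample. If linalool's shape and its ratio to the internal standard recover, carry on. Allow about an hour.
3. If it still tails, trim 20 to 30 cm from the column's inlet end and replace the inlet seal, if fitted. Retention times will shorten slightly, so check your integration and SIM windows.
4. If the shape recovers but the internal standard stays low, try a fresh vial, check the syringe and compare the tune with the last good one.

Before restarting, plot linalool's tailing across the 30 runs and requeue those after it worsened, since the internal standard may not correct for selective losses. Add a check standard every ten injections.

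Fifty vials at 30 minutes each would take 25 hours, so run the priority samples first and warn tomorrow's user now. Any leftovers should keep for several days refrigerated, with pierced caps replaced.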